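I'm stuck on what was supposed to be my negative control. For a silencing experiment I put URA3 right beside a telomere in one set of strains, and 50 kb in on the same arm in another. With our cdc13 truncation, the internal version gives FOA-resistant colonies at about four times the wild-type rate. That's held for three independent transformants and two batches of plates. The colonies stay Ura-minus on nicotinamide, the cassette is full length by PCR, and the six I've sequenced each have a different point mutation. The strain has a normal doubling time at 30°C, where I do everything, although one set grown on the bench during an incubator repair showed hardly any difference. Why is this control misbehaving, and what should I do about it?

Your control is probably reporting a real increase in mutation, because 50 kb is within reach of resection from an uncapped telomere. Distinct point mutations and no rescue by nicotinamide exclude silencing in those colonies. A cdc13 truncation can partly uncap telomeres at 30°C, leaving a minority of cells with mutation-prone single-stranded DNA that extends as far as 70 kb or so. Those cells can supply most of the mutations while the culture doubles normally. Your bench result fits better capping at lower temperature.

Run fluctuation assays on wild type and mutant at 23°C and 30°C, with 12 to 20 cultures each from small inocula, keeping starters and selection plates at 23°C. Include URA3 well beyond 90 kb from any telomere, since a resection effect should fade there while a general mutator won't. Native CAN1 is a poor distant control because it is only about 33 kb from its telomere. Suppression by deleting EXO1 would support resection, dependence on REV3 would implicate translesion synthesis, and rescue with full-length CDC13 would confirm the cause.

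For the silencing experiment, move the control to that distant site, checking that its rate matches wild type, since the reach may vary with allele and chromosome arm. Alternatively, work at 23°C if that result repeats, and maintain the strains at 23°C either way. Your telomeric URA3 may be mutating even faster, so replica plate those FOA-resistant colonies onto medium lacking uracil with 5 mM nicotinamide, and count only those that grow as silenced. Confirm any difference by measuring URA3 RNA.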